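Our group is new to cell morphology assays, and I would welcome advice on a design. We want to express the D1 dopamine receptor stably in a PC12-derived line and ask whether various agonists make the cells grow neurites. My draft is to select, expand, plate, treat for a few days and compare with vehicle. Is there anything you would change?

Yes, you need to control the dopamine your host cells make. With D1 installed, they grow neurites without any treatment, selected or not, and an agonist may add little on top. I would divide the work into two phases.

During culture, block the receptor. Include 10 µM haloperidol at transduction, at every passage and at plating.

During the assay, deplete the ligand. Wash the plates thoroughly on the day after seeding, as lingering haloperidol weakens agonist responses. Replace it with 10 µM reserpine, which prevents vesicles from loading dopamine, and leave that in treated and vehicle wells alike. Washing alone would let the background return. After 48–72 hours with agonist, measure neurite length per cell and subtract the reserpine-plus-vehicle value.

Use a pilot to choose the washes and any reserpine pretreatment. You want healthy cells with few neurites that grow strongly when given 10 µM SKF81297. Self-stimulation is an inference from pharmacology in one line, so check that reserpine and SCH-23390, separately at 10 µM, each lower your untreated baseline.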